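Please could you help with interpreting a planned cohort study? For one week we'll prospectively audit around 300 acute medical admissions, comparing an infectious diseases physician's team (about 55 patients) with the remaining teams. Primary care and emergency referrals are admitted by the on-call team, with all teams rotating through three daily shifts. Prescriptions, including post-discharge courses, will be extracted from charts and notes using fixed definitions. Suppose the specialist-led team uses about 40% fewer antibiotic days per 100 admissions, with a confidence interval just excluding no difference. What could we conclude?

I start from the fact that antibiotic days per 100 admissions is a measure suited to large hospital populations, where case mix averages out and no single course matters. Can 55 patients support it? Days arrive in courses, so treating each as an independent event would exaggerate precision. If roughly a third of patients receive about a week of treatment, a patient-level interval around a 40% reduction would end near no difference, whereas a simple Poisson interval would be much narrower. Your borderline interval is therefore about what an appropriate analysis should give.

The comparison also relies on similar patients reaching each team. An infectious diseases service would normally attract selected infections, but here the rota determines allocation. One week may leave some imbalance in nights or referral sources, which I would check, but explaining the whole gap would require roughly 40% fewer patients needing antibiotics. Rotation makes a systematic difference that large unlikely. Counting discharge courses also prevents earlier discharge from masquerading as lower use.

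Finally, I note that there is only one specialist-led team, so its leader's training cannot be separated from personal style or colleagues' habits.

I would conclude that this team probably prescribes less for broadly comparable acute admissions, with a best estimate of 40% less and a plausible range from almost nothing to roughly two-thirds less. That is reasonable evidence of a real difference in practice. Showing that the reduction is safe, or that it applies to specialists generally, would need outcome data and more teams.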